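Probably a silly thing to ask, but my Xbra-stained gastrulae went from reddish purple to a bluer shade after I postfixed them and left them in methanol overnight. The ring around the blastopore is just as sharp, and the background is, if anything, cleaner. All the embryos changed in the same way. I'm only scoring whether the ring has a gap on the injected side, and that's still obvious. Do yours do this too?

Yes, that's normal, and your embryos are fine to score. The purple product of an alkaline phosphatase stain, particularly NBT/BCIP, commonly turns bluer in methanol or ethanol. It's a mixture of coloured products, and alcohol washes out the more soluble reddish component while leaving the insoluble blue-purple deposit where it formed. The same wash removes some diffuse pink background, which is why yours look cleaner. Many protocols include a methanol step for exactly that reason.

Since the ring is just as sharp and the whole batch changed together, your comparison is unaffected. Go ahead and score gap or no gap, using the uninjected side as the internal reference and uninjected siblings to show what a complete ring looks like at that stage. Very faint staining can weaken with long spells in alcohol, so just give batches that you want to compare about the same time in methanol.

For photographs, rehydrate through 75%, 50% and 25% methanol into PBS with 0.1% Tween, about five minutes each. They'll stay blue. Small pits in a dish of 1% agarose will hold them vegetal side up, so that you can see the whole ring in one view. Afterwards, they'll keep well in a tightly capped vial of methanol at minus 20°C.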